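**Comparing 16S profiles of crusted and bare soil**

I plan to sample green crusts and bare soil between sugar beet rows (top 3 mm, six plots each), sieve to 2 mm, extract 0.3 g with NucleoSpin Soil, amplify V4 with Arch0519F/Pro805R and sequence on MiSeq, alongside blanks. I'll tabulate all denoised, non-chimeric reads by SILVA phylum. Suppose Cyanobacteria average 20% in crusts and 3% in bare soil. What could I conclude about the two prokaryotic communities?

Let's follow the DNA from the green surface to the table. Our top 3 mm can contain cyanobacteria, but also green algae, diatoms and young moss. Sieving to 2 mm leaves much of that in the sample, and extraction releases its chloroplast DNA, often at many genome copies per cell. Chloroplasts retain a 16S gene that these broad V4 primers amplify. The reads are real and non-chimeric, so they survive denoising, and our blanks won't flag them. SILVA then places Chloroplast within Cyanobacteria, so our phylum table counts them as cyanobacterial.

Could that be large enough to matter? We selected crusts for being green, and algae and mosses can dominate such crusts on arable soil. Plastids could plausibly supply much or most of the 17-point difference. They also depress every other phylum's percentage, while mitochondrial reads may add a smaller amount to Proteobacteria.

As tabulated, we can conclude that crusts have a larger share of cyanobacterial plus plastid sequences, but not that their prokaryotic community is about sevenfold richer in Cyanobacteria. We should classify the same reads at finer ranks, remove Chloroplast, Mitochondria and any eukaryotic assignments, and recalculate the proportions, reporting plastids separately. The 20% will probably fall, and only that reanalysis will show whether a true cyanobacterial enrichment remains.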